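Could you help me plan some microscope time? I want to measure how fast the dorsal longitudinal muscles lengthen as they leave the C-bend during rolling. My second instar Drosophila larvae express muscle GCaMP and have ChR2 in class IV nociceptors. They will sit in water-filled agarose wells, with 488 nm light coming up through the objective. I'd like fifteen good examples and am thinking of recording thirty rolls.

Thirty would give you only about six, because the facing muscles contract in roughly four fifths of rolls, despite an even mix of directions. Score the phase in your first twenty. If relaxation is rare, try stimulating from above, though that is no proven cure. Otherwise, provisionally allow ninety rolls, a budget still to be tested, and many more larvae. If you can't afford that, try activating the downstream Goro neurons, whose benefit is also uncertain. Book for ninety unless another twenty-roll count shows that a change improves your yield.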